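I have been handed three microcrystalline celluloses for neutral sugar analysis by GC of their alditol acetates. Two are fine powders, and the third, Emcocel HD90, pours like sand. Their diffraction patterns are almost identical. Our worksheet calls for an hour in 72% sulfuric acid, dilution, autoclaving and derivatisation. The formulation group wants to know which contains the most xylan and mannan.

The GC will see only what dissolves, so the sandy grade worries me. Coarse agglomerates can survive an hour's swelling, probably because acid enters slowly, and matching crystallinity is no reassurance. I would lose glucose and exaggerate the hemicellulose share.

I will ball-mill and dry that powder, wet triplicate 5 mg portions with 50 µL of 72% (w/w) acid, and allow four hours at room temperature, mixing occasionally. That should cost little xylose or mannose. Then I will add 1.45 mL of water and autoclave for an hour at 121 °C with sugar recovery standards. Before derivatising, I will centrifuge and look for a pellet.

Normalised peaks would conceal any loss. I need sugar masses, corrected for standard recovery, multiplied by 0.90 for hexoses or 0.88 for pentoses, and totalled against dry weight.

Four hours has little evidence behind it, so I will run one-hour tubes too, with a fine powder as control. Extra glucose with steady minor sugars would show that an hour is too short, while falling xylose would mean degradation.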